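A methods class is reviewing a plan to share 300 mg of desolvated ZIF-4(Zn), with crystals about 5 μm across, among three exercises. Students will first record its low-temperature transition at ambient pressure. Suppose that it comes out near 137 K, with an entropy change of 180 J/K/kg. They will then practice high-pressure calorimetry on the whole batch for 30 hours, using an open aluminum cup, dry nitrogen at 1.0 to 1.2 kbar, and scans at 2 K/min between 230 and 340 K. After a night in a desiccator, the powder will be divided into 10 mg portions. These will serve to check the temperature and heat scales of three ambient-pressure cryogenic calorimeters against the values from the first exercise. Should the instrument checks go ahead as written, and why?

We have enough signal, since 137 K × 180 J/K/kg is about 24.7 kJ/kg, or 24.7 J/g × 0.010 g ≈ 0.25 J per portion. What we need to know is whether the powder we divide is still in the state we measured.

Heat alone shouldn't trouble us, because 340 K is far below where ZIF-4 thermally amorphizes. Dry gas and a desiccator make moisture an unlikely problem too. We might also be tempted to treat the pressure run as a reversible squeeze, but that assumes the gas stays outside the crystals.

Our cup is open, and we have emptied the pores. Nitrogen can enter ZIF-4, and we are giving it 30 hours at over a kilobar to do so. We should therefore expect to finish with a nitrogen-loaded framework.

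Will it all leave overnight? Small crystals and weak binding at room temperature favor that, and it may. But the apertures are very narrow and the framework is flexible, so entry under pressure doesn't guarantee a quick exit after release. A desiccator removes water without necessarily providing any vacuum. Decompressing gas-filled crystals could also leave cracks or strain that no amount of waiting would repair.

Either change matters because the transition near 137 K is a collapse of the empty framework into a much denser form. Remaining nitrogen would occupy the space that has to close, and could shift the transition, reduce its heat or suppress it. Since every portion shares the same history, all three calorimeters could agree with one another yet disagree with our first measurement, and we might correct instruments that were working properly. Having pressurized the whole batch, we would have no untouched powder to settle the matter.

So we shouldn't go ahead as written. Let's seal away three 10 mg portions straight after the first exercise for the instrument checks, leaving 300 − 30 = 270 mg for high-pressure practice. We should run the first measurement and the checks under helium at matching scan rate and direction, since a nitrogen purge could itself load the cold pores.

We can be fairly confident that the reserved portions will reproduce the transition. Lasting change in the pressurized powder is only a risk, but enough of one to disqualify it as a reference.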